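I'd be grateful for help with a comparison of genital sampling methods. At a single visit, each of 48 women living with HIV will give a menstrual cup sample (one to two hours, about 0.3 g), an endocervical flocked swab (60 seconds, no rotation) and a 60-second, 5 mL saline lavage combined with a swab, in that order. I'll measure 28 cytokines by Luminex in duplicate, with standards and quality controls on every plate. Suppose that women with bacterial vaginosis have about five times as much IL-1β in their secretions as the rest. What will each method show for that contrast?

Each method recovers some secretion and dilutes it before the assay. The cup collects pooled cervicovaginal fluid that you can weigh and dilute by a known factor. The swab absorbs a small volume at the endocervix, which is then eluted, and the lavage washes a broad surface into 5 mL of saline. The absolute readings will differ considerably, but a recovery factor shared by women with and without bacterial vaginosis cancels when you take the ratio between the groups.

The fixed order deserves a moment's thought, because the cup removes about 0.3 g of fluid before the other samples are taken. This could lower the later readings, particularly the lavage, and so contribute to differences in absolute yield. To erase your contrast, though, it would have to deplete IL-1β several times more in one group than in the other, or provoke enough release to swamp the difference. Every woman goes through the same sequence, and the fluid left behind or newly secreted comes from the same inflamed or uninflamed mucosa. A soft cup and an unrotated swab are also mild stimuli, unlikely to release that much. The order should therefore leave the comparison between groups essentially intact.

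All three methods should show clearly higher IL-1β in women with bacterial vaginosis, at roughly fivefold, or about 0.7 on a log10 scale. Expect the highest concentrations from the cup after correcting for its dilution, and lower ones from the swab eluate and lavage. IL-1β is usually abundant enough to measure in all three. The estimated ratios will not be identical, since the sampling sites and recovered volumes vary, but with a reasonable share of your 48 women in each group, a difference this large should be evident. Compare log concentrations within each method and report the three ratios of geometric means with their confidence intervals.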